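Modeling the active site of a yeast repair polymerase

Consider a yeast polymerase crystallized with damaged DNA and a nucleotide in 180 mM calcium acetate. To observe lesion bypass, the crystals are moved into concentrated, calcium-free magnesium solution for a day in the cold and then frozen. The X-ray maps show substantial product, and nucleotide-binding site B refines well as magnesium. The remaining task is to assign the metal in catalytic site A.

The usual approach places magnesium in both sites, but site A can remain roughly three-quarters calcium after such a soak. Site B can exchange separately, and product accumulates over hours, so neither identifies what occupied A at freezing.

Model A first as 0.7 calcium and 0.3 magnesium. Refine these occupancies independently of site B and product, with their sum at most one and B-factors near those of the coordinating atoms. The starting ratio rests on limited evidence and may not suit this enzyme, so try other ratios and look for calcium's anomalous signal.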